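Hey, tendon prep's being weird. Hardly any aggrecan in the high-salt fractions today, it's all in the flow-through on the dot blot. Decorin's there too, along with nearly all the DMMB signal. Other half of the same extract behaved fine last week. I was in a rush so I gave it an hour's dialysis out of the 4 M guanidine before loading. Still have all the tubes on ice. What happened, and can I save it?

Almost certainly there was too much guanidine left for anything to bind, and yes, you should be able to save it. Guanidine HCl is a salt, and an hour's dialysis from 4 M can easily leave enough to keep proteoglycans off an anion exchanger. Your aggrecan and decorin should be sitting intact in the flow-through.

To confirm, compare its conductivity with your loading buffer at the same temperature. I'd expect it to be much higher. Then rescue it like this:

- Pool the flow-through with any DMMB-positive washes, keep a small aliquot and add fresh protease inhibitors.
- Dialyse at 4 °C against 50 to 100 volumes of last week's loading buffer, with three changes, one overnight. If it contains urea, make it fresh to limit carbamylation.
- If you need it done today, dilute with salt-free loading buffer instead. That may take tenfold or more, but the column will concentrate it again.
- Elute and save whatever bound the first time, then re-equilibrate the column.
- Once the sample's conductivity matches the loading buffer, spin out any precipitate, reload slowly and elute as usual.

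Keep every fraction, including any pellet, until DMMB and the dot blot show the signal back in the high-salt tubes. Salt suppresses the DMMB response, so dilute those fractions or match your standards before judging recovery.

If the original flow-through's conductivity is already low, or the reload fails, suspect the column, most likely incomplete equilibration after last week's high-salt wash, or else fouled resin. Check the buffer pH, then mix a little desalted sample with fresh, equilibrated resin for 20 minutes and test the supernatant with DMMB. If the signal disappears, run the rest on fresh resin.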